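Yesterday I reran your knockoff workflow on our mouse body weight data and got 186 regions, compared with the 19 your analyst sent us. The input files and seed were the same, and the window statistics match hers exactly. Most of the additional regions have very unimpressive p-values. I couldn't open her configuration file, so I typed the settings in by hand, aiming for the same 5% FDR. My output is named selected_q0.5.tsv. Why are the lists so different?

It looks as though you entered 0.5 for the FDR target instead of 0.05. The filename selected_q0.5.tsv suggests a run at 50% FDR, which fits everything you describe. The target only affects the final cutoff, so the window statistics stay identical while many weaker regions get through.

Set it to 0.05 and rerun, or repeat just the selection step if you saved the statistics. You should get the same 19 regions, all of which should already be among your 186. Use that shorter list, since the 50% setting allows about half the selections to be false on average.

If the lists still differ, ask us for her settings as plain text and compare the remaining selection options, particularly the threshold rule and how windows are merged into regions.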